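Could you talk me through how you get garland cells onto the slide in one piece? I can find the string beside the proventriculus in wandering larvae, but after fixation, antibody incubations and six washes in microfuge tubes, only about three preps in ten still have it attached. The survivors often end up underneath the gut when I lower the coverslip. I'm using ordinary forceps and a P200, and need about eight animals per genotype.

Leave the garland attached to the proventriculus, oesophagus and mouth hooks until mounting, and move the liquid instead of the tissue.

- Fix for 20 minutes in 4% formaldehyde, then stain in a glass well under the dissecting scope, so you can see what you're pipetting. Mesh baskets are good for larger batches.
- Wash gently in PBS with 0.1% Triton, leaving a little behind each time. Never draw preps into the P200.
- Lift each by the mouth hooks into a small drop of mountant. Trim away the head and excess gut with insect pins, then lay the garland beside the proventriculus.
- Use about 15 µl of mountant in total to limit drifting, and lower the coverslip onto tape spacers.

Dissect twelve per genotype to get your eight.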